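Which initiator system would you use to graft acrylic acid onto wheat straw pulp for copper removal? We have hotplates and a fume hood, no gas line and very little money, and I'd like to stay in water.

I'd use potassium or ammonium persulfate. It's cheap, works in water with heat alone, and copes without nitrogen if you limit the air.

- Boil 100 mL of distilled water, cool it covered, and disperse 2 g of pulp in it in a nearly full, loosely stoppered flask.
- Add 0.2 g of persulfate and stir for 15 minutes in a 65 °C water bath in the hood.
- Add 6 mL of acrylic acid and hold at 65 to 70 °C for three hours. Watch for an exotherm if you scale up.
- Wash thoroughly with hot water, then dilute sodium bicarbonate, then water until neutral. This removes free polymer and leaves the sodium form, which binds copper better. Use cloth, as swollen pulp clogs filter paper.
- Dry at 50 to 60 °C.

If dried pulp grafts poorly, stir it in water for a day beforehand, since drying can close the fibre's pores. This may matter less with acrylic acid, so check against an unsoaked portion.

If you get mostly free polymer, try ferrous sulfate with hydrogen peroxide. Soak the pulp in the iron solution and drain it before adding monomer and peroxide, so radicals form at the fibre. If capacity matters more than true grafting, add methylenebisacrylamide at 1% of the monomer mass to retain more polymer.

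Test copper uptake against ungrafted pulp at about pH 5, and check the final pH too, because above about 6 copper can precipitate and look like adsorption.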